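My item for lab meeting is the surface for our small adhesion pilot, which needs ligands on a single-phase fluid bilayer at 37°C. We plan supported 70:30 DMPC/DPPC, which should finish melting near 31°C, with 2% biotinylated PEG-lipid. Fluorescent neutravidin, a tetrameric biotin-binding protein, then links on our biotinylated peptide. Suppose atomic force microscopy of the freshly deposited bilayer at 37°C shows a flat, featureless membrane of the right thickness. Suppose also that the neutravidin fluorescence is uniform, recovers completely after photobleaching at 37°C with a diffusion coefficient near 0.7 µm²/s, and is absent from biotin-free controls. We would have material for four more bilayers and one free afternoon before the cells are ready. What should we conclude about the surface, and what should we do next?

It looks convincing, so let's ask what has to happen to give that recovery curve. Labelled neutravidin must attach to biotin lipids and travel micrometres into the bleached spot. The biotin-free control rules out nonspecific sticking, and complete recovery argues against unfused vesicles or much immobile protein. A coefficient of 0.7 µm²/s is plausible for a protein anchored to a fluid membrane.

But that requires only a connected fluid path. Gel islands below optical resolution could leave the fluorescence uniform and the recovery complete, with protein moving around them. They might slow diffusion, but so would crowding or double anchoring, so the coefficient cannot settle it.

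The claim of a single phase therefore rests on the atomic force microscopy. Supports can raise and broaden melting transitions, which matters with only six degrees to spare. Still, gel patches should stand visibly higher than fluid lipid, and we see none at 37°C. I'd drop the idea that the support alone spoils it.

That image, though, shows the freshly deposited bilayer, and the cells will meet one carrying neutravidin and peptide. Could adding them change it? At roughly 0.6 nm² per lipid, 2% biotin gives one anchor per 30 nm², about a neutravidin footprint. We could be building a crowded protein layer that crosslinks its anchors. In a mixture close to its phase boundary, that might nucleate small ordered domains rich in DPPC, or cluster the ligands. Either could matter to adhesion receptors. So the method that could see small domains was used before the step that might create them.

I'm confident that the neutravidin is mobile, but the finished surface has not been shown to be single-phase. Induced domains are a real risk, though far from certain.

I'd spend the afternoon imaging one bilayer by gentle atomic force microscopy before and after adding neutravidin and peptide, holding it at 37°C throughout. If no domains appear, the other three go to the cells. If plateaus or clusters emerge, we postpone the pilot and move to a lower-melting lipid such as DOPC.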